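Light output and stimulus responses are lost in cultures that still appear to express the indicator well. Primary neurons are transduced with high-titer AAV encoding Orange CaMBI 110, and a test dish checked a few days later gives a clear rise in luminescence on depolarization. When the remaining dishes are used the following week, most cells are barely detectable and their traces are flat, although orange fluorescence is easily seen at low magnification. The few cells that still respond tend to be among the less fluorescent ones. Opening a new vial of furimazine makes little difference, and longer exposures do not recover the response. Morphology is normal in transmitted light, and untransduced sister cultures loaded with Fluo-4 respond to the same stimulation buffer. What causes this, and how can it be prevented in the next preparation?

The likeliest cause is overexpression, with the accumulating indicator forming puncta that still fluoresce but give little light and no response. That fits both the delay and the dimmer cells still responding. Each sensor's two copies of dimeric CyOFP1 may cross-link it, though this is unproven.

Compare silent and responsive cells at 40× to 63×, using unsaturated exposures. Puncta or clumps support aggregation. If fluorescence is smooth, bright cells may be exhausting the substrate, in which case perfusing furimazine should restore light. Calcium buffering alone would not explain the dimness.

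Next time, stagger transductions so that each dish is recorded about four days later, since at high doses even one more day can bring extensive aggregation. Your window may differ, so check fluorescence daily from day 3, and exclude punctate cells before examining responses. Also try 3-, 10- and 30-fold less AAV, and choose the lowest dose giving usable light. For longer experiments, use a weaker or inducible promoter, or the less aggregation-prone indicator BRIC with diphenylterazine. The affected dishes are unlikely to recover.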